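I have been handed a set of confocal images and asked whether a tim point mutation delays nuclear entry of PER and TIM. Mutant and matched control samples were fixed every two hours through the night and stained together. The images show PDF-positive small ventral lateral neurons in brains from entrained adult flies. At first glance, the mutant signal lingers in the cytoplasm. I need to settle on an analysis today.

Could this slow entry come from the assay itself? That is a worry in cultured S2 cells, where some sublines appear to have too little importin α1 and I would compare wells with and without extra. But these are pacemaker neurons from intact flies, and raising importin α1 in flies does not change period. A cell line's shortage has no bearing on these images.

I will code the files, score localization at each time, and compare genotypes using brains as replicates. A reproducible shift can be reported as delayed entry in clock neurons.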